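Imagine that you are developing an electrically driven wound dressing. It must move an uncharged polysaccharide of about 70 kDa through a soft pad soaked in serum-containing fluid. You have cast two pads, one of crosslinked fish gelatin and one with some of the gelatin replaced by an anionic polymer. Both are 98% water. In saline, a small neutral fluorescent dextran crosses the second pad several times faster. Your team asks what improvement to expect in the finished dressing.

Most of us would quote the ratio we already have, reasoning that such watery gels hardly obstruct anything and that any obstruction cancels. But equal polymer content does not mean equal pores. Moving from a few kilodaltons to seventy can cost you about half the mobility in crosslinked gelatin, yet gain you about half in an anionic blend. The gap between the pads would then triple. Gelatin probably sieves large molecules, while the blend may exclude them from its slow, narrow pores, though neither explanation is confirmed.

So your first step matters most. Run neutral 3, 10 and 70 kDa tracers through both materials, with at least three channels of each.

Second, work in the serum-containing fluid, since serum can lower mobility substantially.

Third, measure each gel's resistance R, because composition changes it. With current I and channel length L, your field is E = IR/L. Recheck during long runs, as rising resistance may mean the anionic polymer is escaping.

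Fourth, follow the front with the field on, then equally long with it off to estimate diffusion. Apparent mobility is μ = (v_on − v_off)/E.

Fifth, plot mobility against size, letting each line rise or fall, and give a ratio for every size. Call each gel's large-to-small mobility quotient S. Then ratio_large = ratio_small × S_charged/S_plain. One ratio serves for both sizes only when the S values agree within error. Your team needs the one at 70 kDa.

If size matters, call your result tracer transport, since it cannot be read as fluid velocity. If the big tracer wins, test it for residual charge, but be prepared for the effect to be real. A charged drug would also undergo electrophoresis, which these tracers miss.

Finally, the evidence here is narrow, and laboratories disagree. Measure the slopes yourself whenever you change polymer, density or crosslinking.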